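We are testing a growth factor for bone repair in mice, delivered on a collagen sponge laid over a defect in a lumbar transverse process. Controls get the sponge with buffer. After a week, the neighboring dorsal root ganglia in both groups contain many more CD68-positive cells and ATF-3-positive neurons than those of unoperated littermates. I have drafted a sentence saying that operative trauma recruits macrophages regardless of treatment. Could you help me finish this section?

That sentence may credit the operation with macrophages recruited by the implant. Buffer-soaked collagen can draw them into nearby ganglia, probably without contact. ATF-3 cannot settle the matter, because an operation alone can induce it just as strongly with fewer macrophages.

Add mice with the same defect and no sponge, and subtract their macrophage density from that of your buffer controls. This measures the implant's contribution, which needs checking because the evidence is limited and comes from rats. Meanwhile, name the soaked sponge as a likely contributor that your design cannot separate from trauma.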